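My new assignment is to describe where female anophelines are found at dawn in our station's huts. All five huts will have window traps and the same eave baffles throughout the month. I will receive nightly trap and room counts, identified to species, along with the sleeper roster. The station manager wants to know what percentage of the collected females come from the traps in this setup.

Baffles and a trap percentage together make me pause. When baffled huts are ranked against open ones, the share can be around 20 points higher, with fewer females in the room and no detectable increase in the trap. That pattern comes from double 3D-Screen traps at one Tanzanian location. It varies from lab to lab, so anyone making that comparison should check both counts in their own huts.

My huts, though, all keep one configuration, and the manager is asking where the collected mosquitoes are. Nobody is crediting a treatment with extra captures. The share answers this question directly, so I can work as usual.

First, I'll make sure that traps are emptied and rooms searched at the same hour each morning, with consistent effort. A rushed room search would make the trap's portion look too large.

Second, I'll enter trap count T and room count R for each hut-night, keeping only female anophelines and separating the species. A night with no mosquitoes stays in the records, although it has no percentage of its own.

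Third, I'll sum T and R for each species and calculate 100 × T/(T+R) from those sums. That gives every collected female equal weight, so a night with two mosquitoes doesn't count as much as a night with fifty.

Fourth, I'll attach a confidence interval that allows for clustering by hut and date, since mosquitoes collected together share conditions. I'll also give the number collected, so the manager can see how much material lies behind each figure.

Finally, I'll word the result as the percentage of collected females found in the window traps of these baffled huts. That is exactly what was requested, and I'll use the share as the headline figure.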